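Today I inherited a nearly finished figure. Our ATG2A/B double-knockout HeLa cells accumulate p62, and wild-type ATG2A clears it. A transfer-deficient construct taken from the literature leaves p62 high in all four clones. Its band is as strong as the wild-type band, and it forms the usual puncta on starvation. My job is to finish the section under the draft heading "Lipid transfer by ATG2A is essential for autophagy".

That heading assumes the construct has lost just one activity. ATG2A is also a tether, and nothing in this figure shows that the mutant catches a second membrane once it arrives. Four clones would all share that fault. The suggestion that such mutants tether badly rests on a brief, unquantified in vitro observation, so I should check ours without presuming the answer.

First I will search for tethering data on these exact substitutions under relevant conditions. Failing that, I need both proteins purified for a bead assay, with one membrane immobilised and fluorescent liposomes in solution. I will titrate down well below saturation and run a no-protein sample. Then I will measure dequenching with the same lipids, vesicle sizes and partners. Dequenching alone would not do, because a poor tether also transfers less.

Normal capture with lost transfer would support the heading. Until then, I will change it and write: "These residues are needed for a function beyond targeting. The result is compatible with a requirement for lipid transfer, but a tethering defect remains possible."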